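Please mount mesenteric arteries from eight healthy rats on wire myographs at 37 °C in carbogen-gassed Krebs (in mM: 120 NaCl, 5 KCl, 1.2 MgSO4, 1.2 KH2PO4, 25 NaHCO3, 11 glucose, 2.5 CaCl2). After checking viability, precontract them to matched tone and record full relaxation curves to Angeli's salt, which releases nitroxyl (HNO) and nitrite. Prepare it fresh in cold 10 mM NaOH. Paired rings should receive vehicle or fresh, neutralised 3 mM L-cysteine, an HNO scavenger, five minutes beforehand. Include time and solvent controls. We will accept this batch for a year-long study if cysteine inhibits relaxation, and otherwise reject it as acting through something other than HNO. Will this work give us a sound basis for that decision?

Rejecting the batch whenever cysteine fails to inhibit assumes that good Angeli's salt would reliably show inhibition in this bath. The salt is stable in cold alkali and decomposes within minutes at 37 °C and neutral pH, so delivery seems sound. Even a 1% addition of stock introduces only 0.1 mM hydroxide against 25 mM bicarbonate. Nitrite is also an unlikely confounder, since it is a far weaker dilator in oxygenated arteries.

The Krebs recipe, though, contains no metal chelator. Ordinary salts and water carry trace copper and iron, and copper(II) oxidises HNO to nitric oxide. A good batch could therefore relax the control rings partly through nitric oxide made in the bath. That matters because cysteine can preserve or enhance nitric oxide responses.

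Would 3 mM cysteine overcome this? Thiols trap HNO very quickly and bind copper, so fresh cysteine might intercept most of it, and inhibition could still appear. But those same metals catalyse cysteine oxidation, favoured here by warmth and 95% oxygen. Over a full curve, this consumes thiol and generates hydrogen peroxide, itself a mesenteric dilator. Oxidising just 2% of the cysteine could generate up to 30 µM peroxide. The paired baths could thus differ in ways that mask HNO scavenging. Fresh preparation cannot stop reactions inside the bath, and time and solvent controls cannot reveal which nitrogen species reaches the tissue.

Eight paired comparisons at matched tone should detect a substantial curve shift, so sample size is not my concern. Replication would simply repeat any bias from the buffer.

I would not base the decision on the protocol as written, because it risks rejecting good material. I am confident of the chemistry, but less sure of its size at your unknown metal levels. Add a chelator, such as 25 to 100 µM EDTA, to every bath, which barely changes 2.5 mM calcium. Then judge the batch by whether cysteine shifts the relaxation curve to the right.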